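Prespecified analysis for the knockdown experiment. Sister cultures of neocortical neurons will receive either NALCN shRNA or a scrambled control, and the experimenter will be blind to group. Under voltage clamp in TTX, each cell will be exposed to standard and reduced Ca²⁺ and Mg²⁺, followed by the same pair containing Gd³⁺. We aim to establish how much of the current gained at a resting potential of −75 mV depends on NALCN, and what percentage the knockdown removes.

The main endpoint will be derived from −100 mV. Closer to rest, reduced divalents can evoke a voltage-dependent outward current that shares NALCN's sensitivity to Gd³⁺. Controls could then show almost no net response and knockdown cells an outward one, making a percentage reduction meaningless.

Each solution will be tested with 50 ms commands covering −100 to −50 mV, without leak subtraction. End-of-step currents will define D(V) as (reduced − standard) minus (reduced − standard in Gd³⁺). Since support for the outward component is slim, we will inspect both groups for transient outward current and for reversal well short of 0 mV.

Taking NALCN to reverse at 0 mV, we will compare 0.75 × D(−100) between groups and also tabulate net currents measured at −75 mV. If D(V)/V has no plateau at the negative end, we will extend the commands and classify the estimate as unresolved.

Knockdown addresses which channel carries the current, but it does not validate the ohmic scaling. Heterologously expressed NALCN can conduct less when hyperpolarized, which could leave our resting figure too small by a factor of two or more. We will flag decaying inward traces and, even if there are none, present the endpoint as an approximation that sets no upper limit.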